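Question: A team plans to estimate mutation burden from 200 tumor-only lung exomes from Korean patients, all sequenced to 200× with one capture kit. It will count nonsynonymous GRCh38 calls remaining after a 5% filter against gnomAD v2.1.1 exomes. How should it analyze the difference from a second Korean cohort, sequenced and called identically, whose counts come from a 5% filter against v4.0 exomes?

Model answer: Unequal detection would normally be the chief concern, but sequencing and calling are identical.

Each count, however, is a remainder after subtraction, and different references do the subtracting. A less complete reference leaves a larger remainder, even at the same threshold, because it cannot remove what it does not contain.

The older release lacks some common alleles, probably through liftover and other processing differences. In such pipelines v4.0 removes approximately a quarter more variants. The first cohort will thus seem more heavily mutated even if the tumors are alike, and no statistical adjustment can separate cohort from release using those counts.

Because release matters even at 5%, the team must refilter both cohorts before testing. It should normalize all calls, distinguish missing frequencies from zeros, and remove variants above the cutoff in any of the same current exome, genome and Korean databases. It can then compare per-tumor counts with a rank test, reporting them as filtered variant counts, since unlisted and rare inherited alleles will remain.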